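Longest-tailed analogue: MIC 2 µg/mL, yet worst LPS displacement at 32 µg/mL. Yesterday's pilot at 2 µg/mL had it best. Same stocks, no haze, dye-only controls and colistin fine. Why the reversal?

Most likely this analogue has a bell-shaped response, and 32 µg/mL is on the falling side. The longest tail can give the strongest LPS binding at low concentration, but it also makes the compound aggregate soonest. Once it is in excess, mixed aggregates of compound and LPS probably take up the displaced probe and quench it again, which looks like poor displacement. These can form below the compound's own critical micelle concentration and be too small to cause haze, and dye-only controls miss them because they contain no LPS. Colistin doesn't turn downward this way, so it can't validate your range. Both results may therefore be real, with the shorter analogues simply catching up by 32 µg/mL.

The next possibility is that the compound self-associates or sticks to plastic in the concentrated aqueous intermediate, so less reaches the LPS. A one-off dilution error is also possible, since the two doses were tested on different days.

To settle it, run this analogue and a shorter one on the same plate, in twofold steps from 0.25 to 64 µg/mL, with colistin. Use a nonbinding plate, dilute in the stock solvent, and keep the final solvent constant. Repeat the series with three times the LPS and its own controls. A peak that moves to higher concentration with more LPS supports mixed aggregates. A ceiling that stays at the same dose points toward self-association or limited solubility. If the curve now rises and levels off normally, blame the earlier dilution or losses to plastic.

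For ranking, use the rising part of each curve and compare the molar concentration that first reaches half the colistin response. Long-tailed monocations can peak near the MIC and fall from about twice it, so 0.25, 0.5, 1 and 2 µg/mL is a sensible starting range for this analogue. If you can only afford one dose, 2 µg/mL is the better choice, provided it isn't past the peak. The 32 µg/mL reading is at 16 times the MIC and shouldn't be taken as weak binding. Nor does the low MIC prove strong binding, since longer tails can also disrupt membranes more effectively. If the ranking remains ambiguous and matters, check the key analogues by isothermal titration calorimetry.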